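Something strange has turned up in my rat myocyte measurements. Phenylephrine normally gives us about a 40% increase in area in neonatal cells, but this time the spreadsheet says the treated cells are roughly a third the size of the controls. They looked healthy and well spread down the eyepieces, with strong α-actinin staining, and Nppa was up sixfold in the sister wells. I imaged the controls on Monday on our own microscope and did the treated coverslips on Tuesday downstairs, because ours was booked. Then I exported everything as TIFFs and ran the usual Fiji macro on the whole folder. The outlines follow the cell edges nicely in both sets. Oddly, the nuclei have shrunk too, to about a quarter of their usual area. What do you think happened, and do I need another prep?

This is almost certainly a pixel calibration mismatch between the two microscopes, and you probably don't need another prep. Phenylephrine wouldn't shrink nuclei to a quarter of their area in healthy, well-spread cells, and the Nppa result says the treatment worked.

The numbers fit nicely. If each pixel downstairs covers twice the distance, but the macro applies your usual scale, every area comes out fourfold too small. A true 1.4-fold increase then reads as 0.35 times control, just what you found. A 20x objective instead of 40x, 2 × 2 binning, or a different camera or adapter could each do it.

Open one original file from each day and compare the pixel sizes under Image > Properties, then check the exported TIFFs, since exporting can discard calibration. Also look for a hard-coded Set Scale command in the macro, or a ticked Global box, either of which can override the correct values. If the metadata are missing or doubtful, photograph a stage micrometer on both microscopes with the settings you used. A hemocytometer grid will also do.

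Then rerun the two sets separately, each with its own measured scale. Check any size filters or smoothing radii specified in pixels, because these may have excluded smaller cells or nuclei downstairs. Nuclear areas should return to roughly normal, but use that only as a check and don't derive the correction from it, since nuclei can enlarge somewhat with hypertrophy.

For a figure, I'd reimage both sets in one session on your own microscope, because treatment is currently confounded with instrument, and differences in resolution and brightness can shift the outlines. Mounted coverslips kept dark at 4°C are usually fine for a few weeks. That is also your fallback if Tuesday's settings can't be recovered. Next time you have to split the imaging, put some control and some treated coverslips in each session.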